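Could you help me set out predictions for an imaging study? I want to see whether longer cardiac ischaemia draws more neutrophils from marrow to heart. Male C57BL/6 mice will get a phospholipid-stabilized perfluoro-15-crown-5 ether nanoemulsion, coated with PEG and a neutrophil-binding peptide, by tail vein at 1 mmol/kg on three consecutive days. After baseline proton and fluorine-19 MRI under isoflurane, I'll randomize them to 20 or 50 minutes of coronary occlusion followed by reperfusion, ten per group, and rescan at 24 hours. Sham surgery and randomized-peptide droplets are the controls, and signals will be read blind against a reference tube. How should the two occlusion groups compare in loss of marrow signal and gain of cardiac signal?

The prediction rests on labelling marrow neutrophils before surgery and following their redistribution. In mice, 20 minutes of occlusion generally produces a small infarct, while 50 minutes kills substantially more myocardium. That should give a stronger mobilizing signal and more tissue to recruit into, and 24 hours is near the neutrophil peak.

One concern is that repeated doses accumulate in liver and spleen and disturb inflammation. They will accumulate, but your total is roughly 1.7 g/kg, or about 25 microlitres of perfluorocarbon in a 25 g mouse. The compound is chemically inert and generally well tolerated at such loads. To change your comparison, it would have to blunt or saturate the response to infarction, which is unlikely, and both groups receive the same dose before randomization.

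Longer ischaemia could also obstruct microvessels and restrict entry into the infarct core. However, neutrophils still enter through the perfused margins, so this is more likely to alter their distribution than reverse the total. Integrate signal over the whole injured region, excluding the chest wound and adjacent liver.

I would predict greater marrow signal loss and greater cardiac signal gain after 50 minutes than after 20, with shams showing some marrow loss from surgery but little myocardial signal. Randomized-peptide droplets should give much weaker changes. Express marrow loss against each mouse's baseline, and expect that contrast to be the noisier one. Cardiac gain need not equal marrow loss, because cells leave the whole skeleton and also reach the wound, liver and spleen.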